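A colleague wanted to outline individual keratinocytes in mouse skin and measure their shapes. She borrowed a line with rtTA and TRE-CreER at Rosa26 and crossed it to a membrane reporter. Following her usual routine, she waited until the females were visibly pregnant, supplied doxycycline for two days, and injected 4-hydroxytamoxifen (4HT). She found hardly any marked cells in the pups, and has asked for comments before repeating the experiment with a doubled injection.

Move the doxycycline start to about embryonic day 3, counted from the plug, before changing anything else. By the time pregnancy shows, an uninduced Tet promoter may have shut down, probably epigenetically, and doubling 4HT cannot replace missing CreER. The E2–E4 window comes from the retina and needs checking in skin. She should compare an E3 start with her original start, continuing doxycycline until a day after identical injections and including doxycycline-only controls. If the early start restores labeling, she should keep that schedule and then adjust 4HT until the cells are well separated.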